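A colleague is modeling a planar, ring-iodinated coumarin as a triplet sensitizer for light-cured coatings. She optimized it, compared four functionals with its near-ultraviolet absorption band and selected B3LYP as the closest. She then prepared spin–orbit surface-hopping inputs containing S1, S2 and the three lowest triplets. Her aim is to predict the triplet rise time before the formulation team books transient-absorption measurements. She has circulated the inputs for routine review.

The inputs need revision, because the absorption fit does not test the states likely to provide most of the spin–orbit coupling.

In a planar dye with iodine on the ring, low ππ* states usually interact by just a few cm⁻¹. Their couplings to iodine lone-pair (nπ*) states can be hundreds of times larger, enough to matter from about 2 eV higher. Those excitations transfer charge, so B3LYP may drop them by over 1 eV. Mixing varies roughly as (coupling/gap)². Her present state count probably omits this mixing, while simply adding B3LYP roots would exaggerate it.

I suggest the following sequence.

1. Build an ADC(2) reference at the ground-state geometry, starting with about ten singlets and ten triplets. Continue upward until the nπ* states of each iodine and the lowest C–I πσ* and nσ* states are present.
2. Calculate the same states with each candidate, adding M06-2X and BHLYP for their roughly 50% exact exchange. Use one triple-zeta basis and iodine pseudopotential throughout, with Tamm–Dancoff if planned for the dynamics.
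3. Align the results by orbital character, recording energies, ordering and couplings. Also evaluate Λ = Σ c_ia² ∫|φ_i||φ_a| dr, the occupied–virtual overlap weighted by squared normalized amplitudes. Values under 0.3 suggest charge transfer. Iodine nπ* states should form close singlet–triplet pairs near 0.15–0.2, against 0.45–0.75 for ππ*. Label the carbonyl's own nπ* states separately.
4. Discard functionals that seriously underestimate the iodine nπ* or σ* energies. This is the decisive test. Rank the others on singlet and triplet energies and ordering, accepting an S1 overshoot of 0.4 eV or more if necessary. B3LYP can still supply the spectrum.
5. Enlarge the propagated set to cover the strong partners identified.
6. Follow energies and couplings toward the excited-state minimum, ideally alongside ADC(2). Bend the molecule out of plane too, since this raises ππ* couplings.

Support for this procedure comes narrowly from iodinated BODIPYs, so her own table must decide for a coumarin. No functional may match closely, and the consequence for rise times is unknown until she runs dynamics with more than one.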